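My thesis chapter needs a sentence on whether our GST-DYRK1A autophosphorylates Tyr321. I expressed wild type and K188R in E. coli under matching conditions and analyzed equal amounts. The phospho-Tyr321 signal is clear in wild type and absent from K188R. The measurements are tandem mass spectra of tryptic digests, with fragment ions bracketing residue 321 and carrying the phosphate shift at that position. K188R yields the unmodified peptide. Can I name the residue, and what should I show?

You can name Tyr321 and write this up with the data you have.

A wild-type versus kinase-dead comparison falls short when the residue's identity rests on an unvalidated antibody. The dead enzyme loses all its autophosphorylation, so binding to any of those sites produces the same contrast. The phospho-HIPK2 (Tyr361) antibody, for instance, recognizes bacterial DYRK1A even after a Y321F substitution, however convincing the sequence alignment looks.

Your assignment comes from fragment ions, which locate the phosphate directly and distinguish it from nearby Tyr319. K188R only has to show that the modification depends on DYRK1A's own activity. Recovering its unmodified peptide confirms that this region was detectable, so you don't need an additional mutant.

Show the annotated spectrum with the site-determining ions marked, followed by extracted ion chromatograms for both peptide forms in both samples. Put your search settings and localization score in the methods. Then write: "Tandem mass spectrometry identified phospho-Tyr321 in bacterially expressed wild-type DYRK1A but not K188R, indicating autophosphorylation at this residue."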